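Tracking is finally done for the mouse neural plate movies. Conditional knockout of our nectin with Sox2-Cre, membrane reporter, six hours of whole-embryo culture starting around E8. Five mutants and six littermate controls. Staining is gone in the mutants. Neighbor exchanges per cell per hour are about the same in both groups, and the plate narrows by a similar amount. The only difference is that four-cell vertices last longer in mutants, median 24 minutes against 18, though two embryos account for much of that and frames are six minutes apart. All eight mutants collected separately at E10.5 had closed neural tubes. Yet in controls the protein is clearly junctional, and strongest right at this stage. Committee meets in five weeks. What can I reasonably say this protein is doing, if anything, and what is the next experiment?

You can say that this nectin is junctional but not required for neural tube closure, and that its uniform loss had no detectable effect on exchange rate or narrowing in your window. Five mutants cannot exclude a modest effect, so show confidence intervals. The vertex result is only a lead, since it amounts to one frame and rests largely on two embryos.

My best bet is redundancy with other nectins or cadherin-based adhesion. It might instead act through adhesion differences between neighbors, since removing it everywhere can leave competing junctions balanced. It could also have a small role in vertex resolution, or none here, since expression need not imply function.

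First, reanalyze the vertices blind, with one value per embryo, and check whether those two embryos differ in somite number, litter or culture health. Meanwhile, stain mutants and controls for afadin and the other expressed nectins. Retained junctional afadin would fit redundancy, while reduced afadin would give you a molecular phenotype the tissue tolerates. That is the experiment I'd finish before committee.

Set up timed matings now too, and if the vertex difference survives, film a smaller field every one to two minutes for two hours, using your existing variance to choose embryo numbers.

Longer term, make mosaics with your floxed allele, CreER, low-dose tamoxifen and a reporter, confirming loss by staining. Score exchanges by which participating and surrounding cells are mutant, against wild-type groups in the same embryo. For redundancy, remove the likeliest partner nectin, or sensitize with a Vangl2 Looptail allele if no partner stands out. If both approaches are negative, I'd write it up as dispensable and move on.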